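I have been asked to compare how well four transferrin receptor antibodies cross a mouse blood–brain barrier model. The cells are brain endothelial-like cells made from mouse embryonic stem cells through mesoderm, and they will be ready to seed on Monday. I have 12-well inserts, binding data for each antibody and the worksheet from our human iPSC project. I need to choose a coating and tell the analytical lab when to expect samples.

I should coat with collagen IV/fibronectin and book transport for the following Monday. Our human worksheet's 48-hour timing would let leakage blur the antibodies together, because these mouse cells take about a week to tighten. I expect roughly 140 Ω·cm² on day 3 and 350–400 by day 7. Laminin-511 would cost me over half my resistance. I will feed daily, weekend included, with 10 µM retinoic acid, then assay on the plateau within days 5–10, using inserts reaching 300 Ω·cm². These expectations rest on one line, so my own daily readings will settle the date.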